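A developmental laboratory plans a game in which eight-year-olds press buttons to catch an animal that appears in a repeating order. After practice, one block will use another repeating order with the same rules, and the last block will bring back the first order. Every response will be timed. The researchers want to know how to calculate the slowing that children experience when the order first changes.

Why might block averages fall short?

Recovery within a block dilutes the initial cost. Young adults' anticipatory gaze can start shifting within two or three repetitions of each change. In children, this is a risk to check.

How do you check?

Plot median correct reaction time per repetition through the last practice, changed and return blocks, looking for slow starts after each change.

What if the starts are meaningfully slower?

Try the first two changed repetitions minus the last practice block's first two, and exclude still-recovering return repetitions from baselines. These scores are unvalidated, so report the whole-block contrast alongside them.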